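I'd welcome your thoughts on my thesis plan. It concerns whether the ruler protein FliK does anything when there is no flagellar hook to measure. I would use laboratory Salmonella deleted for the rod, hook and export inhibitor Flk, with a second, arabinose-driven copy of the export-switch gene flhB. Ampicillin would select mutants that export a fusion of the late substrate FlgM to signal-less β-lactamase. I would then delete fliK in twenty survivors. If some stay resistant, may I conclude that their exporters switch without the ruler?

First establish that those survivors use the flagellar exporter at all. In this strain, the selection yields secY mutants alongside flagellar ones. Their reporter most probably travels by the general Sec pathway, so your fliK test alone could lead you to describe switching in cells that never switched.

1. Freeze all twenty isolates, and delete the essential export gene fliP in a copy of each.
2. Retest on the original ampicillin medium, keeping the arabinose in it.
3. Exclude every isolate that remains resistant, because its resistance is nonflagellar.
4. Map and sequence the others, beginning with flhBAE and fliE–fliR.
5. Now delete fliK in the original versions of those flagellar isolates.

Mutants altered in the pore proteins FliP, FliQ or FliR lose late export without FliK in this background, even though they have nothing to measure. Mutants lacking FlhB's cleaved domain keep it. Changes in fliK itself also turn up, so let the sequence tell you which isolates are pore mutants. Build the thesis on the sequenced isolates whose resistance requires fliP.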